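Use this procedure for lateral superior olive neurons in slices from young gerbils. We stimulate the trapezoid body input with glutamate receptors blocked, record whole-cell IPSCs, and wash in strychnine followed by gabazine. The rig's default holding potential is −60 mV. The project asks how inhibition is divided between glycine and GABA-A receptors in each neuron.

1. Record from −105 to +15 mV in every cell and drug condition. One voltage can hide a component, because reversals may differ by 10–15 mV and sit up to about 30 mV below calculated ECl.
2. Correct junction and series resistance errors so that voltages match.
3. Subtract the strychnine curve (GABA) from control to isolate glycine.
4. Calculate g_GABA/(g_GABA + g_gly) from slopes at one shared voltage, since slopes persist where currents vanish.
5. Compare the zero crossings, because not every lab finds them separated.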